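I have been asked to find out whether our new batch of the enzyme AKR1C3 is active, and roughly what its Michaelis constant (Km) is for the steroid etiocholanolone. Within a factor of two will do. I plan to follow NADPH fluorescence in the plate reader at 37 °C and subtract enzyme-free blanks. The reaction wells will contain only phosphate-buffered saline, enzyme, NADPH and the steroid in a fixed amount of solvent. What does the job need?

I remember that this reaction gives trouble when indomethacin is titrated into it. Some enzyme-free blanks then lose fluorescence faster than the reactions, especially at high doses, and subtraction produces no half-maximal inhibitory concentration. That job calls for measuring the product by gas chromatography–mass spectrometry (GC-MS).

My wells contain no inhibitor, though. Uninhibited AKR1C3 with etiocholanolone does give a Km by fluorescence, about 40% below the GC-MS value. That fits within my factor of two, so the plate reader will answer both questions.

1. I will prepare a broad etiocholanolone dilution series, keeping the solvent and starting NADPH the same throughout.
2. At each concentration, I will set up replicate reactions and the usual matching wells without enzyme. A row of NADPH standards will let me convert fluorescence to concentration.
3. I will warm the plate to 37 °C, start the reactions with enzyme, and read repeatedly with excitation near 340 nm and emission near 460 nm.
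4. I will fit a line to the early, straight part of each trace. The enzymatic rate is the reaction's rate of fluorescence loss minus the blank's, divided by the fluorescence per micromolar NADPH.
5. I will fit v = Vmax × [S] / (Km + [S]) by nonlinear regression, where v is that rate, [S] is the steroid concentration and Vmax is the rate at saturation.
6. I will call the batch active if it shows steroid-dependent NADPH consumption above the blanks, and report the Km as an approximate value obtained by fluorescence.

I am booking the reader and running the assay as planned.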